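Two-colour imaging is meant to show how thoroughly two peptide building blocks mix within a fibre. Each receives its own dye, yet the apparent mixing can change when the colours are exchanged, even with sparse labelling. The dyes probably disturb each block's packing differently.

Inducible degradation is meant to reveal a protein's job by removing it. In Toxoplasma, however, a fluorescent degradation tag on a kinase can itself impair movement, probably through bulk, so that removal seems to have no effect. Both methods mislead when the modified molecule is assumed to behave like the original.

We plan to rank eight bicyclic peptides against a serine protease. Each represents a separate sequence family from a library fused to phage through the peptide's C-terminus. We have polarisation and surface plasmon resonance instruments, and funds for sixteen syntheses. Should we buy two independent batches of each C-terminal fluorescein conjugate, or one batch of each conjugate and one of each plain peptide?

The first design lets a single derivative speak for each hit. Any distortion caused by an attachment will recur in every batch, so agreement offers false comfort. Fluorescein at a fixed end matches the fixed colour assignment, while the plain peptide matches the untagged parasite needed to expose the defect. If the dye hinders binding, the best family could finish last.

A terminus that tolerates phage can still fail with fluorescein. A bicyclic peptide can look over a hundredfold weaker labelled there than labelled at the other end or left alone. How often this happens, and why, is unknown.

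Take the second design. Titrate protease into about 1 nM conjugate, and measure every plain peptide by surface plasmon resonance. Rank on the latter values, keep as tracers only conjugates that agree within a few-fold, and abandon a family only when its unlabelled representative proves weak.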